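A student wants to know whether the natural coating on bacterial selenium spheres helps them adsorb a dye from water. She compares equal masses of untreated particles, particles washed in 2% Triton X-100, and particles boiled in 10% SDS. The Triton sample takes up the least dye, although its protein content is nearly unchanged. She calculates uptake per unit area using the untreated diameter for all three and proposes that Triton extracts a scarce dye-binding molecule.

**1. What must be established before accepting her proposal?**

She must know whether accessible surface area stayed constant. Triton can aggregate these spheres more than boiling SDS while removing less of their lipid-rich cap. Clustering could hide binding surface and lower uptake.

**2. Could the SDS sample serve as a bare control of unchanged size?**

She cannot assume either property. Cap material and SDS may remain. Diameter sometimes holds steady and sometimes rises with cap loss, even for one strain, with no known explanation. Laboratories report mixed outcomes, so she must test her own particles.

**3. How should she proceed?**

She should split three independent batches among the treatments, wash them identically and measure in triplicate. For composition, she should assay pellet lipid, protein and carbohydrate per dry milligram and calculate losses as 1 − treated/untreated. For aggregation, she needs diameter, polydispersity and zeta potential in water, plus several electron microscope fields. If low uptake accompanies clustering, these data cannot isolate a coating effect, and her area calculation is unsupported.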